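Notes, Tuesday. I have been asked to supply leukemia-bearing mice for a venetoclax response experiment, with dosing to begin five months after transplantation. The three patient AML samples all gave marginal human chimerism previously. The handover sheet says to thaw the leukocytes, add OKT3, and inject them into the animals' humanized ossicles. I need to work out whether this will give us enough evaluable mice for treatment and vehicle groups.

The drug comparison needs healthy mice at month five. Nothing here removes T cells physically, and OKT3 alone may not restrain them after injection into an ossicle. With such slow leukemias, I could lose animals to graft-versus-host disease before dosing. I will inject intravenously, which seeds ossicles comparably without irradiation, and reserve local delivery for purified blasts. Since the evidence is sparse and other groups' experience is mixed, I will first test these samples in a few mice, measuring CD3 apart from myeloid markers monthly and confirming leukemia in the ossicles.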